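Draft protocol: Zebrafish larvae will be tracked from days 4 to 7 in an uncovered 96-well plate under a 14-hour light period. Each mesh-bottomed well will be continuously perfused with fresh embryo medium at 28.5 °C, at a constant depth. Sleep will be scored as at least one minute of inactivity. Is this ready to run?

Comments: Several days in small uncovered wells would ordinarily suggest trouble from evaporation. In standing medium, salts build up until a refill suddenly dilutes them, which may explain the weaker behavior reported in open plates and is a reason to seal them with film. That cycle requires the same liquid to stay in the well while it loses water. Here fresh medium constantly replaces it, so salts cannot accumulate and there is no refill. The protocol can run uncovered, as written.

1. Load one larva per well on the evening of day 4.
2. Check movement thresholds against video in light and darkness.
3. Record through day 7, and plot sleep for each day and night.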